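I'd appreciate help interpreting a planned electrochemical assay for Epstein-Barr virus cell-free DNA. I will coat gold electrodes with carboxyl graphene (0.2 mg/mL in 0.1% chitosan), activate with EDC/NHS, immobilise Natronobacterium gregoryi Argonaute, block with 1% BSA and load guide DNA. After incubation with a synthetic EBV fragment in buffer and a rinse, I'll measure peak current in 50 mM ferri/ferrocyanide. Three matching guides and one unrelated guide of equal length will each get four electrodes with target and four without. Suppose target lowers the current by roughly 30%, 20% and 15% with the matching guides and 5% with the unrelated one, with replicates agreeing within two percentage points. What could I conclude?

The first alternative I'd consider is that the coating catches target by itself, since graphene adsorbs DNA and chitosan attracts it electrostatically. Adsorbed DNA would repel ferri/ferrocyanide and lower the current. However, your unrelated-guide electrodes have the same coating, protein and block, and they lose only 5%. To explain the matching guides, nonspecific adsorption would have to be three to six times greater on all three of those surfaces, which is unlikely with guides of equal length. Your target-free electrodes also account for changes caused by the coating, incubation and rinsing alone.

A narrower question is what holds the guide. Some could stick directly to the film despite the BSA and hybridise there. That could contribute appreciably, so it limits what you can say about Argonaute's role. It would still be sequence-directed capture, though, and would leave the detection result intact.

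You could conclude that the assembled electrode detects the synthetic EBV fragment in buffer in a guide-dependent way. The matching guides give about 25, 15 and 10 percentage points of suppression above background, all well beyond your replicate spread. The 30% guide is the one to take forward, although its advantage could reflect loading or target accessibility as well as affinity. If you also want to claim that Argonaute mediates or improves capture, compare guide-loaded electrodes made without it. Performance on real cell-free DNA, which is dilute and largely double-stranded, is the next stage to test.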